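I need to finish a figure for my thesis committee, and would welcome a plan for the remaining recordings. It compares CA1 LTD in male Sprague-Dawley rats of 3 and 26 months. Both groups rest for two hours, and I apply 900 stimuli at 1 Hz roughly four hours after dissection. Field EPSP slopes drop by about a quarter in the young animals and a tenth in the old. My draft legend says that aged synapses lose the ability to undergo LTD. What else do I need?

That legend could mistake a delay for a loss. Slices gain the ability to express 1 Hz LTD over several hours, and old ones gain it more slowly. Four hours is about when the gap looks large, however carefully you match the groups. By six, little of it may remain.

Your priority is therefore a later series. Run a pilot spanning roughly three to eight hours, graph LTD against elapsed time for each age, and find where both lines flatten. Expect this at around 5–7 hours, but verify it. That estimate comes from a single laboratory and may not survive warmer recording, extra calcium or a different induction protocol.

On each recording day, start a clock at dissection. Leave the tissue at 28–30°C for no less than five hours in carbogenated ACSF made with 124 mM NaCl, 3.5 mM KCl, 2.5 mM CaCl₂, 1.5 mM MgSO₄, 26.2 mM NaHCO₃, 1.2 mM NaH₂PO₄ and 11 mM glucose. The calcium/magnesium ratio should exceed 1.5, since a ratio of 1 gives later, weaker LTD.

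Record submerged in the same ACSF at 25–28°C, allowing at least 10 minutes each for equilibration and baseline. Deliver the train inside your confirmed window, which will accommodate about two slices per rig. Balance start times, because whichever group runs later gains an advantage.

Divide the slope at 30–40 minutes post-train by the baseline slope, subtract the result from one, and multiply by 100. Test whether age interacts with time, treating slices as nested within rats.

Add two controls in separate slices. Make sure that 80 µM D-APV prevents the late LTD, and see whether 100 µM D-serine closes the early gap, which would point to insufficient co-agonist site activation. Keep D-serine out of the main comparison, where it could make old slices overshoot.

Show your committee both the 3–5 and 5–7 hour panels. Which better reflects the living rat is unresolved, and the later one could hide a true deficit.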